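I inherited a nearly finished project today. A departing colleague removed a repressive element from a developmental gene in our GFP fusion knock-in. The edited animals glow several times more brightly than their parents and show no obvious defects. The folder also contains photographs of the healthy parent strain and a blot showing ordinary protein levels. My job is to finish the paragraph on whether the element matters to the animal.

I can't write it yet, because all the extra protein carries GFP. A mildly impaired fusion could pass both parental checks and still be too weak to cause trouble in excess.

I need the identical deletion in untagged animals, made by fresh injection because the tag is too close to cross away. Those animals, compared with their parent, will decide the phenotype. The tagged pair still supplies my expression measurement. I'll grade all four strains together and check their mRNA. Comparable increases, with defects only in untagged mutants, would point to the tag.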